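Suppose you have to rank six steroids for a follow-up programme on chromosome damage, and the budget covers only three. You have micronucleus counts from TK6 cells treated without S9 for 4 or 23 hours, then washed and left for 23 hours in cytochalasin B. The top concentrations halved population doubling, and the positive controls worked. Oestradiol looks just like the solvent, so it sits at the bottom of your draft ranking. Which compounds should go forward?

You cannot rank them yet, because oestradiol can look negative after one day of exposure and produce micronuclei after two. You may object that the cells had a second day in recovery. But by then you had washed the compound away. A micronucleus needs a division, and the likely explanation, still unproven, is that delayed cells need longer to reach mitosis with the steroid present. Halving their growth does not guarantee that they did.

So retest oestradiol and any other negative steroid that slows the cycle. Expose for 48 hours, wash, give 23 hours in cytochalasin B at 4.5 µg/mL, and harvest at 71 hours. Run both original schedules alongside, each with its own controls and a top concentration near 50% relative population doubling.

A significant, concentration-related rise beyond historical control limits, at acceptable toxicity, counts even if only the longest exposure shows it. The evidence for this timing is narrow, so for the other steroids it is a precaution. Then make your ranking, with the exposure time written beside every result.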